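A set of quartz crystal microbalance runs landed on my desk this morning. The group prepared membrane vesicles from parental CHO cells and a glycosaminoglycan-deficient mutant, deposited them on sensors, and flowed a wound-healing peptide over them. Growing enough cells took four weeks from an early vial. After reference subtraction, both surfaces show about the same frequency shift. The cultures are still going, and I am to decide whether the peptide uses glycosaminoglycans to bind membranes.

Each trace comes from membranes pooled from a great many cells, so any heparan sulfate (HS) producers in the mutant flask ended up on the sensor too. Such cells can exist in early vials and take over during a four-week expansion. Assuming similar membrane yields, a parent-like fraction f scales the true difference by (1 − f). More runs with these vesicles cannot reveal that.

I have no reliable figure for how likely this is, so I need intact cells. I will rest both lines for an hour after trypsin, stain with 10E4, and inspect flow histograms with a viability dye and secondary-only control. Today's cells cannot certify the earlier harvest, so I will make fresh vesicles from the harvest I test.

If the mutant is mixed, I will first seed 0.5–1 cell per well, confirm single colonies and stain about twenty. I will freeze negative and positive siblings, expand them, restain at harvest and compare equally loaded sensors.

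Matching responses above background from verified negative and positive cells would support HS independence here. The existing traces remain inconclusive.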